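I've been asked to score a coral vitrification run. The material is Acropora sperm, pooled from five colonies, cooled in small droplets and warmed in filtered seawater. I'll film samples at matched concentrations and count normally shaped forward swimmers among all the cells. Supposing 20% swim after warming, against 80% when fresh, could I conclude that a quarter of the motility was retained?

I'd be equating moving bodies after a harsh treatment with individuals that went in. That fails when one individual can become several convincing copies. Vitrified coral larvae apparently do this, cracking into pieces that swim like small, normal larvae and inflate the count.

But it takes a body whose separate pieces can each swim and look complete. A larva has many cells and is covered in cilia. My samples are sperm, each a single cell with one head and one flagellum, and breaking one cannot make two normal swimmers.

So each swimmer is one original cell. I'll score progressive motility as usual, and on those figures I'd report 25% of the fresh value.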